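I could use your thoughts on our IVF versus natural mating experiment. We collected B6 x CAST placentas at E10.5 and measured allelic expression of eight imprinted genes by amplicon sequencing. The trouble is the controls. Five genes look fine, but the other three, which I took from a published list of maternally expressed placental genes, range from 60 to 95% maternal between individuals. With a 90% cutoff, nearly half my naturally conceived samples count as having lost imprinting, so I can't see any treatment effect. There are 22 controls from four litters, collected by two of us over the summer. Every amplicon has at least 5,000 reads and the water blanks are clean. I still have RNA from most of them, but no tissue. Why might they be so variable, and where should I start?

My best bet is maternal decidua in your dissections. It adds maternal reads, and several genes on older placental lists, including Gatm, Dcn and Wt1, looked maternally expressed because of it. Your 60% samples may simply be the cleanest. Genes with little expression in maternal cells would still look fine.

Start with qPCR on your remaining RNA for a decidual marker such as Prl8a2, and plot it against maternal fraction, marking dissector, litter and date. A positive slope implicates decidua. Drop genes that approach 50% in the cleanest samples.

If there is no relationship, consider these:

- Too few template molecules can give noisy ratios even with 5,000 reads. Repeat six samples from independent reverse transcriptions, and increase input if duplicates disagree.
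- A general decidual marker can miss the specialised maternal cells that cling to invasive trophoblast. Look up your three genes in a spatial placenta atlas, and set aside any expressed in those cells.
- Imprinting may be partial or stage dependent, giving reproducible ratios that may track litter. Keep those genes if their transcripts are fetal, but match stages by somite count next time.

Either way, replace the 90% cutoff with maternal fraction as a continuous outcome, with litter as a random effect. You can analyse the five good genes now.

For the next collection, agree on one method of peeling off decidua and split both groups between dissectors. Transferring control and IVF embryos into recipients of a distinguishable third strain would let you measure contamination directly for each gene, while also controlling for transfer.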